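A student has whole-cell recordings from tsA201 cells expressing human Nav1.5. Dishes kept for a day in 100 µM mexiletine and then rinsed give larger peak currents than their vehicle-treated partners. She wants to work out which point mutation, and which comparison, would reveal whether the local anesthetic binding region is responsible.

Begin with peak current density, J = N × P × i / C, where N counts surface channels, P is peak open probability, i is unitary current and C is capacitance.

Drug in the pore multiplies J by an unblocked fraction, B. Prolonged exposure multiplies it by a gain, G, plausibly through improved trafficking. With gating otherwise unchanged, R = J(drug)/J(vehicle) = B × G. Washing out and holding near −140 mV, with full availability confirmed, leaves R ≈ G.

The mutation must therefore disrupt G. F1760 is known for controlling B, and nothing requires both factors to share a residue. During trafficking, the channel may adopt a conformation in which neutral mexiletine contacts Y1767 without reaching F1760. Indeed, F1760A retains the gain, misleadingly suggesting that the region is irrelevant, whereas Y1767A loses it.

She should thus build Y1767A first, divide each transfection between drug and vehicle, and test whether R(Y1767A)/R(wild type) falls below one, nesting cells within transfections. Altered folding could also erase G, so this supports binding without proving it.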